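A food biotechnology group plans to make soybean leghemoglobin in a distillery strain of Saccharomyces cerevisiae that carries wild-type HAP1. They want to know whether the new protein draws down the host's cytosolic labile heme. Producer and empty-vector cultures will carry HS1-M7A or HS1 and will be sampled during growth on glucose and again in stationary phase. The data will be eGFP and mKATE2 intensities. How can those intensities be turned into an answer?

The detail that matters is the working HAP1 gene, because it affects how much signal is available to lose.

Heme binding quenches eGFP, while mKATE2 tracks the amount of sensor. If a fraction f of the sensor is bound, the eGFP/mKATE2 ratio is a weighted average, R = (1 − f)R_empty + fR_full. Rearranging gives f = (R − R_empty)/(R_full − R_empty).

Depletion can at most take f to zero. The largest possible change in ratio is therefore the starting f multiplied by (R_empty − R_full). When that product is no larger than replicate noise, even complete depletion is invisible.

In Hap1-defective S288C, M7A starts at about 0.2-0.6, which leaves room. With functional Hap1 it is often below 0.1, though sometimes as high as 0.4. These patterns hold for exponential growth on synthetic glucose and aren't established for distillery strains or stationary phase. So f has to be measured for both sensors, in this host, at both stages.

The formula needs two references per sensor. Obtain R_empty from cells grown for 14-16 hours in 500 μM succinylacetone. Obtain R_full by incubating cells with 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin for 30 minutes at 30 °C, then washing. Using untreated HS1 as the full reference would assume f = 1, which need not be true here. Read the untreated empty-vector cultures, calculate f, and repeat on another day.

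Report f itself, since a concentration requires assumptions about affinity and oxidation state. Measure total heme separately, because low f alone does not show deficiency.

The choice follows from the baselines. Keep M7A where it clears both limits by more than noise. If both sensors appear empty, check calibration and total heme. Where M7A is at its floor and HS1 is well loaded, the algebra favors HS1 but does not demonstrate its response. Test it with lower succinylacetone doses, and use it for the leghemoglobin comparison if its occupancy falls.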